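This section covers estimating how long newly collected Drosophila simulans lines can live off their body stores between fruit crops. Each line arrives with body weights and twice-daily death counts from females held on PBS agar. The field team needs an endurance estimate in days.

1. Repeat the assay on 2% agar containing only the holidic diet's salts, trace metals and buffer. PBS can shorten survival, understating how long stores last by days.
2. Allow about ten days at 29°C, so that you capture late deaths.
3. Run PBS agar, water agar and mineral agar without acetic acid alongside, because the evidence is thin and may not transfer between species. Earlier death on one calorie-free medium implicates something besides reserves.
4. Assay triglyceride and glycogen near death, because dying does not prove that stores are empty.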